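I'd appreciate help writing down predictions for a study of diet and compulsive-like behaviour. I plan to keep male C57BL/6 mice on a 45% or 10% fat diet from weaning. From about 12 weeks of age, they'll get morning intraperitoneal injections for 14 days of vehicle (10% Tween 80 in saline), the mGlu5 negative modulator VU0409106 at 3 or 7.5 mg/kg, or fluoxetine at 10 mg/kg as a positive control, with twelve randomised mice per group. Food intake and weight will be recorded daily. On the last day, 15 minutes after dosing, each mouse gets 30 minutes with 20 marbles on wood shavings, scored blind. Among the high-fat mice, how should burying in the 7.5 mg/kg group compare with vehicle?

Marble burying reflects repetitive digging, which is reliably reduced by dampening mGlu5 signalling. VU0409106 is a brain-penetrant negative modulator of that receptor, and 7.5 mg/kg intraperitoneally is a reasonable active dose. The starting expectation is therefore less burying, provided that the drug is still effective during the test and the vehicle mice bury enough to show a fall.

One concern is loss of effect through rapid clearance or two weeks of repeated dosing. Clearance would matter if testing took place many hours after injection, but a session running from 15 to 45 minutes should coincide with high brain exposure. Tolerance would have to be nearly complete to erase the difference, which is unlikely with brief daily exposure to a negative modulator. Dosing heavier mice by body weight should also maintain adequate early exposure.

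A second concern is that high-fat feeding could make the mice too inactive to dig. Vehicle mice would need to bury only a few marbles for this to hide an effect. C57BL/6 males are generally vigorous diggers, and the moderate obesity expected at about 14 weeks should leave ample room for a reduction. Both groups also share the diet, injections and Tween vehicle.

Finally, sedation or reduced food intake could contribute to lower burying. Marked motor impairment is unlikely at this dose, and either effect would bear on the interpretation more than on the direction of the result. Tracking movement during the session would help support a specifically anticompulsive reading.

The prediction to record is that high-fat mice given 7.5 mg/kg will bury fewer marbles than high-fat mice given vehicle. A reduction of around half is a rough expectation, with the direction much more certain than the size. The 3 mg/kg group will probably show a smaller reduction, and fluoxetine should also lower burying.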